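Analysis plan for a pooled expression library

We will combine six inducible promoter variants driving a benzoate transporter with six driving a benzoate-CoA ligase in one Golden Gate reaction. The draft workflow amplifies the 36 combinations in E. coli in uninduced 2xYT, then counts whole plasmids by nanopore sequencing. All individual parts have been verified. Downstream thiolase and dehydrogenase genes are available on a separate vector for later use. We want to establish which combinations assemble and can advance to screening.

Read counts will reflect survival as well as assembly. Basal expression, together with benzoate derivatives in yeast extract, may convert the small cellular CoA pool into a thioester the host cannot metabolize. Functional combinations could then vanish while broken ones take over. We will therefore amend the workflow as follows.

1. We will audit every construct, including intermediates, for import and activation without a route back to free CoA. Undefined medium ingredients will count as substrate sources. All 36 draft combinations fail this audit.

2. We will use the downstream thiolase and dehydrogenase as consumers, after confirming that the host supplies their cosubstrates. They form thioesters that hydrolyze more readily. Modest activity may be enough, because only trace flux needs handling during cloning.

3. We will install both genes in the destination backbone before assembling the pool. This is the decisive change, since a vector introduced later cannot protect the first transformants. We accept the added length and the duplication of genes on the second vector.

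4. We will count only intact reads as recovered combinations, and we expect more with the consumers present. Persistent dropout from a consumer-free pool will prompt rebuilding instead of deeper sequencing. Splitting that pool between rich and defined media will help test the explanation. Defined medium and tighter repression remain untested as remedies.

5. We will assay thioester formation in shortlisted isolates, since loss of activation or uptake could also allow survival. To test uptake, we will compare growth against a transporter-free control across a benzoate series, with and without inducer. Greater inhibition at around 10 mM will support uptake, and such inhibition without inducer will indicate leak.

The rationale rests on qualitative evidence limited to benzoate, and both CoA depletion and the medium's contribution are inferred. We therefore cannot predict a recovery rate and will set sequencing depth from our own pilot.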